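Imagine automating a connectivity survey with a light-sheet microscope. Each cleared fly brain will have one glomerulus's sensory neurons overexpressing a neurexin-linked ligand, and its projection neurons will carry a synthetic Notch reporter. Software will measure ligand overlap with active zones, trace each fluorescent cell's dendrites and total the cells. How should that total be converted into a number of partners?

A cell fluoresces after sufficient receptor activation, so the total equals detected partners plus activated non-partners plus background. Overlap measures none of these. Overexpressed neurexin fusions can activate non-partners despite reaching active zones, and if stray extrasynaptic ligand is the cause, which is the likeliest account, sharper imaging cannot remove it.

Uniglomerular cells outside the donor glomerulus are non-partners, so estimate mislabeling as their mean count minus the corresponding driverless count, using 10–20 lobes. Synaptobrevin and syndecan fusions spare those cells, but results vary by laboratory. Test those two first, and count candidate partners only with a ligand that labels known partners and leaves no excess.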